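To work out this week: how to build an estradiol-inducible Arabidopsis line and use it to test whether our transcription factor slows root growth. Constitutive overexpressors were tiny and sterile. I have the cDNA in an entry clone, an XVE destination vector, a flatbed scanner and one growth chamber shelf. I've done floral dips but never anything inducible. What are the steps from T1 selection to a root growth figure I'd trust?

Recombine into XVE, dip, and allow about eight months to reach homozygous lines.

- Select about 20 T1s without estradiol.
- Keep T2 families segregating 3:1, and check induction by qPCR after 6 to 24 hours on 10 µM β-estradiol.
- Take three independent lines that look normal uninduced to homozygous T3, rechecking for silencing.
- Grow vertically on half-strength MS for five days, then transfer to 0, 0.1, 1 or 10 µM estradiol with matched DMSO, using fresh plates.
- Include wild type and ideally XVE-GUS on every plate, since XVE induction itself can affect growth.
- Mark root tips, rotate shelf positions and scan daily for three days at 600 dpi.

Plot new growth for 20 roots per condition in three runs, testing the genotype by treatment interaction with plates as replicates.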